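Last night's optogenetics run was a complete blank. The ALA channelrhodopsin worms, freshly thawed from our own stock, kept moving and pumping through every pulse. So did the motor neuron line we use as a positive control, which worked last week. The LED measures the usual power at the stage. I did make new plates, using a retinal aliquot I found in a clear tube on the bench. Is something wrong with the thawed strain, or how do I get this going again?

It's almost certainly the retinal. All-trans retinal degrades in light and at room temperature, and worms need it supplied for channelrhodopsin to work. Your positive control failed too, so there's no reason yet to blame the thaw.

Get fresh powder or a properly stored aliquot. Make a 100 mM stock in ethanol and keep small, foil-wrapped aliquots at minus 20°C. Mix it into OP50 just before seeding, at your usual concentration or about 100 to 500 µM, and dry the plates in the dark. Put L4s of both lines on overnight, also in the dark, and use the plates within a few days.

Tomorrow, flash a few motor neuron worms before committing to a full run. If they still don't respond, check that blue light actually reaches the agar during the programmed pulses, since a manual power reading can miss a triggering fault.

If the control recovers but ALA doesn't, check the transgene marker and pick positive animals, as extrachromosomal arrays are easily lost. Try a full generation on retinal before thawing another vial.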